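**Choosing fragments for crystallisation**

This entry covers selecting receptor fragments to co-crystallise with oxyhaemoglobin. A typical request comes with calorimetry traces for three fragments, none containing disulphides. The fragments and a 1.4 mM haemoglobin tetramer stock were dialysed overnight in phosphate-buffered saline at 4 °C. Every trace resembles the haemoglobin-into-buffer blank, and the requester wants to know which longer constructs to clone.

1. Postpone cloning. Millimolar oxyhaemoglobin left overnight without reductant can give false negatives, probably by oxidising binding surfaces.
2. Prepare fresh proteins, because the damage may be irreversible.
3. Dialyse both partners overnight at 4 °C in buffer containing fresh 1 mM β-mercaptoethanol (70 μL per litre) for protection.
4. Repeat the titrations, subtracting a haemoglobin-into-dialysate blank to remove tetramer dissociation heat.
5. Test a known binder against old and protected haemoglobin, since this precaution rests on one receptor system.
6. Choose fragments from the repeats, because the existing constructs may already bind.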